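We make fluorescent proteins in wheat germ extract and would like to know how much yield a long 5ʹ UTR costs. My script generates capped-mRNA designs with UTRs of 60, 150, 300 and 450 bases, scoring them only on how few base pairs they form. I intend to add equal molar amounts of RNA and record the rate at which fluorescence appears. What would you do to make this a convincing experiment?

I would start with the scoring. A script rewarded only for avoiding pairs skews base composition and can favor cytosine-rich words, some of which inhibit initiation in yeast. More bases then mean more inhibitory sites, which looks just like a penalty for distance. Whether wheat extract responds similarly needs checking.

Make the script reject those motifs and upstream start codons anywhere in the UTR. Rejecting all consecutive cytosines is a simple, unvalidated substitute. Also lock about 45 bases at the cap, along with the start context, so recruitment stays comparable.

Evolve the longest interior for low pairing and diverse short words, folding the entire transcript with a partition function. Shorten it internally and recheck each product. Count motifs, bases and adenine-rich tracts, since the last can boost output.

Include a separately designed 300-base UTR and a control with a strong hairpin well downstream of the cap. Confirm that the RNAs have the intended ends and survive equally well.

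The approximate halving expected in yeast is only a loose guide for extracts. Before believing a steep or irregular curve, swap the responsible stretch for another of equal length and see whether the effect persists.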